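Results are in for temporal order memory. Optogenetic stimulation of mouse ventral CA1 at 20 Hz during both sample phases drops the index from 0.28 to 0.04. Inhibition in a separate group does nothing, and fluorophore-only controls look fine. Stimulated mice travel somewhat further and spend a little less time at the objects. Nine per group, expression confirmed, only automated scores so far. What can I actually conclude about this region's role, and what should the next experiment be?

You can conclude that driving ventral CA1 at 20 Hz during sampling disrupts later performance, provided the direct comparison with fluorophore controls holds. That doesn't show the region normally encodes order, because imposed firing also disturbs targets such as prefrontal cortex and amygdala. Nor does the inhibition result show it is dispensable, since silencing may have been incomplete and nine mice can miss a moderate effect.

The main alternative is that stimulated mice simply encoded the objects poorly. Before running more animals, score the videos blind by hand, since tracking can count passing an object as exploration. Check each sample phase separately, as unequal exposure can change apparent recency, and see whether the deficit persists in mice that explored normally. Look also for wall hugging, behavioural arrest and wet dog shakes.

Next I'd repeat the stimulation with matched exploration, comparing temporal order with novel object recognition in counterbalanced sessions. End each sample at about 20 seconds of exploration, capped at ten minutes, and match delays and total light exposure as closely as possible. Plan on roughly 12 to 16 mice per group, refined using your variance. Record hippocampal field potentials in a few first, because 20 Hz can provoke afterdischarges without obvious seizures, and lower the power or shorten the trains if it does.

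- If only temporal order fails, the disruption is selective for order or recency. Stimulating terminals in medial prefrontal cortex is then a sensible follow-up.
- If both tasks fail, general encoding, attention or arousal is the likelier explanation. Giving the same stimulation in the home cage before sampling would test for a lingering state change.
- If neither fails, reduced sampling probably explained the original result, unless you also had to weaken the stimulation.

To claim that the region is required, you will still need loss of function. Verify suppression electrophysiologically, then inhibit during sampling and test in separate sessions, since sample inhibition alone would miss a role in retrieval.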